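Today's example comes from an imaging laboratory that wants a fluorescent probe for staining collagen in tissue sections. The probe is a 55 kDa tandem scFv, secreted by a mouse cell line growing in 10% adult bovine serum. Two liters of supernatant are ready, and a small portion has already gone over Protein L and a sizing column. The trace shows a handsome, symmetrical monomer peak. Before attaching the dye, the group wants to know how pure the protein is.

If you call that peak pure, you may be counting cow protein as probe, and the dye will label both. Bovine kappa chains can emerge from Protein L as a species of about 50 kDa, which a sizing column cannot distinguish from our 55. The eluate may also carry albumin attached to product, and whole bovine IgG. Yes, the charts say that IgG does not bind. But when a protein is abundant, a little retention probably suffices.

So what do we do? First, load the supernatant straight onto Protein L. With plasma you would precipitate at 50% ammonium sulfate saturation beforehand, but dilute medium seldom needs that. Wash, elute with acid, neutralize, and change into PBS at pH 7.2.

Second, test the eluate by bovine IgG ELISA. Our knowledge here is narrow and comes from plasma. This medium has about a tenth as much IgG, and fetal serum would supply far less, so let the measurement decide.

Third, if there is enough IgG to matter, use Protein G. Why choose an Fc-binding resin for a protein without an Fc? Because it holds the contaminant and lets our probe go. **The flow-through is what you keep.** Repeat the ELISA, divide the IgG mass remaining by the starting mass, and subtract from one to get the fraction removed. Check that the probe came through, because any fragment that binds Protein G must skip this step.

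Fourth, separate aggregates, dimer and monomer on Superdex 200. Put about 500 nanograms of each fraction on a nonreducing 8% gel and stain with silver. Run reduced samples too. Disulfide-linked kappa pairs fall to around 25 kDa, while the probe stays put. Unreduced albumin sits close to the probe, so identify both by blotting.

Finally, pool the cleanest monomer, leaving the dimer shoulder behind. If kappa chains linger, stain an antigen-negative specimen to see whether they cause background.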